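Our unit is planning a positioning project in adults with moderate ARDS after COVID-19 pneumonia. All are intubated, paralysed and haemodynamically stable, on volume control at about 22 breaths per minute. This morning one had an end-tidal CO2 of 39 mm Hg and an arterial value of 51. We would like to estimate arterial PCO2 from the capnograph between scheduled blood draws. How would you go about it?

Such pairs probably arise because quick breaths leave alveolar gas poorly mixed and slow, CO2-rich regions incompletely emptied. Do not model the difference as fixed dead space, since a pause and long exhalation remove it on average.

If tolerated, set 10 breaths per minute at 1:2, hold end-inspiration for 10 seconds, and read the end of the first 4-second exhalation. Then restore your settings. Use that value without adding anything, expecting it to be 1–2 mm Hg high (standard deviation about 3). Evidence remains sparse, so compare it with blood taken just before holding.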